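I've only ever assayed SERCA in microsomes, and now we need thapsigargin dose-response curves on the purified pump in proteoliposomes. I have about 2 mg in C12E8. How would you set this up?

I'd use the NADH-coupled ATPase assay, with ionophore to stop accumulated calcium inhibiting the pump. The main catch is that thapsigargin binds with subnanomolar affinity, so your IC50 may simply reflect how much SERCA is present.

- Reconstitute 0.5 mg first, with 10 mg of 9:1 egg PC/egg PA solubilised in C12E8. Add wet Bio-Beads in portions, about 40 mg per mg of detergent, over three to four hours at room temperature.
- Assay at 25 °C in 50 mM MOPS pH 7, 100 mM KCl, 5 mM MgCl2, 1 mM phosphoenolpyruvate, 0.25 mM NADH and about 10 U/mL each of pyruvate kinase and lactate dehydrogenase. Include 2 µM A23187 and 10 µM free calcium.
- Preincubate roughly 10 nM pump with thapsigargin for 15 minutes in EGTA, since it binds the calcium-free state. Use twelve concentrations from 0.1 to 300 nM at constant DMSO, then add calcium and 2 mM ATP and follow 340 nm.

Check first that ionophore stimulates activity, which indicates sealed vesicles, and subtract the calcium-free rate. Repeat at two pump concentrations and fit with the Morrison equation. Make serial dilutions in DMSO, because aqueous thapsigargin sticks to plastic.

If you need transport itself, omit ionophore and follow uptake with arsenazo III. Your microsomes make a good positive control either way.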